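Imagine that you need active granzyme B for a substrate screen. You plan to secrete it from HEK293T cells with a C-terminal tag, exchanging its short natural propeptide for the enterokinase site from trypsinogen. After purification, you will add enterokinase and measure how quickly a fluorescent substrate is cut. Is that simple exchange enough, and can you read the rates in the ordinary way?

These rates arise when cleavage frees the mature N-terminal isoleucine and the enzyme starts turning over substrate. In secreted trypsin-family zymogens, they can be misleadingly low when a new site stands in place of trypsinogen's acidic propeptide, which is why we often keep that segment upstream. But look at our activator. It is enterokinase, so the site we are installing is the acidic segment itself, and nothing is missing. Make the simple exchange, measure Vmax with and without enterokinase to account for background, and read the result as usual.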